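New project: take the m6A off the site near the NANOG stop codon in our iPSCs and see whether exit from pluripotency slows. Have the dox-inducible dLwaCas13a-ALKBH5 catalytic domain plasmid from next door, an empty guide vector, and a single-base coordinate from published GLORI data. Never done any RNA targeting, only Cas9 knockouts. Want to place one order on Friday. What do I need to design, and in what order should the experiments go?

On Friday, order three 28 nt spacers antisense to the mRNA, each covering the methylated A, plus a non-targeting spacer. With a short linker, this fusion can miss a site just outside the guide. The best position is uncertain, so try −14 to +13 (the A is 0) and two shifted windows. Check that your vector has the LwaCas13a repeat; no PAM is needed. Add SELECT oligos for the site and a nearby unmethylated A, NANOG qPCR primers, and mutagenesis primers for a dead ALKBH5 control (H204A), since covering the site can itself block readers. Verify the coordinate's genome build and check for NANOG pseudogene matches.

First confirm methylation in your iPSCs by SELECT while sequencing the plasmid, checking for a short linker and, for decay effects, a nuclear export signal. Next, screen guides after 48 hours of 1 µg/ml dox, and make stable lines with the best two.

Then measure NANOG half-life and exit kinetics against both controls, all on dox. Induce before differentiating, as these transgenes often silence afterwards.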